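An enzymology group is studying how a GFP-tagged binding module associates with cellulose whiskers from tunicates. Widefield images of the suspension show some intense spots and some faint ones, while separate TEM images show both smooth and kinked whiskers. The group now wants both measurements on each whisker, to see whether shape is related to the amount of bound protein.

Position is the only thing that links a fluorescent spot to a whisker in TEM. For whisker i, write yᵢ = T(xᵢ) + dᵢ, where xᵢ and yᵢ are its fluorescence and TEM positions, T converts between microscopes, and dᵢ is its movement between exposures.

Fiducial beads supply T. However, a drying droplet gives every whisker a different dᵢ and gathers many into clumps. Once movement approaches the spacing between whiskers, identity is lost. Drying first removes dᵢ but also much of the GFP signal. What is needed is a moist support that restrains whiskers and transmits electrons, which thin 1% gelatin provides.

Therefore, blend labeled whiskers at 0.002 mg/mL with an equal mass of 2% gelatin. Incubate for 15 minutes at 45 °C, cool to room temperature, and leave 5 µL on a coated finder grid for 2 minutes. Blot, record fluorescence promptly, and perform TEM once dry, without rewetting.

Support is slight and comes from bacterial cellulose. Verify that neighbor patterns persist and a gelatin blank stays dark, and validate brightness separately before treating it as quantitative.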